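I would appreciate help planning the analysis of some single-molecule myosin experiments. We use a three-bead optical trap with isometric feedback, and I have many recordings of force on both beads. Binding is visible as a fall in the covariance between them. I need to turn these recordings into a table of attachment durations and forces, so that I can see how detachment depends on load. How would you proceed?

The main job is keeping each attachment whole. During feedback, covariance may briefly reach its unbound value while myosin is still pulling. Treating that as release overstates rates and understates load dependence.

1. Compute covariance over the shortest window that resolves both states, typically 8–15 ms, and fit two Gaussians per recording.

2. Collect passages from the unbound mean to the bound mean and back, timing their edges at the minimum-overlap threshold.

3. Bridge every gap that is both shorter than twice the window and free of any return of force to baseline on the steered (motor) bead. The force condition preserves true quick rebindings.

4. Only now remove events shorter than twice the window, and allow for this cutoff when fitting.

5. Average motor-bead force, omitting 2 ms at each end, and subtract the relaxed baseline after final detachment.

The evidence comes from cardiac myosin and the gap limit is provisional, so compare several limits with no bridging and report the fraction bridged. Inspect events near zero load, where force cannot settle the question.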